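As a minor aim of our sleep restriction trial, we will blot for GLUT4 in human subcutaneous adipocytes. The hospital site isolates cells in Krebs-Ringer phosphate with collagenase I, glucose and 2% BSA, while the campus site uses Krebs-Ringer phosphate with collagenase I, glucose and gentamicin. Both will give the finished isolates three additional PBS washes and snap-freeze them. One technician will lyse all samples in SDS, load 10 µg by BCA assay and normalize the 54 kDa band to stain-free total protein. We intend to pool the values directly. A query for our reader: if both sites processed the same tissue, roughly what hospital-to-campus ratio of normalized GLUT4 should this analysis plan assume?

From freezing onwards our samples are treated alike, so any site effect has to arise during isolation. Brief gentamicin exposure is unlikely to change total GLUT4, and redistribution between vesicles and the surface disappears in a whole-cell SDS lysate. Omitting albumin may break more cells at campus, but that should mainly reduce yield, since we collect the floating survivors.

The hospital's BSA is harder to dismiss because it can enter our denominator. It starts at 20 mg/mL, while packed adipocytes, being mostly lipid, contain only a few milligrams of protein per millilitre. Three ideal tenfold washes would make dissolved albumin negligible. However, floating cells are awkward to wash, and albumin bound to or taken up by them does not follow that dilution. It could remain a substantial part of the lysate, and BCA would count it towards our 10 µg.

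Would stain-free normalization rescue us? It would partly, because the signal depends on tryptophan, and BSA has only about a quarter to a third as much per unit mass as typical cellular protein. If albumin made up half the load, GLUT4 would fall to 0.5 and the lane signal to about 0.65, giving a ratio near 0.8. A quarter albumin would give about 0.9, and three quarters about 0.55. Having one technician run everything would not remove that bias. Fortunately, albumin runs near 66 kDa, so its contribution can be left out of the lane measurement.

For the analysis as written, we should assume a hospital-to-campus ratio of about 0.8. Albumin carryover is an unmeasured risk, and we are surer of its direction than its size. We should pool only after excluding the albumin region from every lane's stain-free total and including site in the model.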